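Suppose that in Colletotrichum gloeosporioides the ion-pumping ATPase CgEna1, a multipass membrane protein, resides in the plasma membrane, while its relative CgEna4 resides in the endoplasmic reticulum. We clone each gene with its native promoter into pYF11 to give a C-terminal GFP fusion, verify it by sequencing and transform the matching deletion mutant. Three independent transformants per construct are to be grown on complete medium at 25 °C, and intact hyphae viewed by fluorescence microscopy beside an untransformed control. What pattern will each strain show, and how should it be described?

The C termini of these P-type ATPases face the cytosol, so GFP should fold and fluoresce in either location. Native promoters in the deletion backgrounds also limit overexpression, so the signal should largely follow each protein's normal distribution.

One concern is that light microscopy cannot separate the wall from the plasma membrane, so wall autofluorescence could imitate a membrane outline. To mislead you, it would have to approach the GFP signal in brightness. Young, unpigmented hyphae usually have little, and your untransformed control at identical settings will reveal it. A multipass protein with cytosolic GFP also has no plausible way to accumulate in the wall, so a rim above background can be assigned to the membrane without making protoplasts.

The other concern is that the tag could delay export of CgEna1 and make it resemble CgEna4. Most of the protein would have to be retained to erase the distinction, and nothing here suggests that. A little internal signal from protein in transit, or vacuolar GFP from turnover, would be ordinary and would not change the assignment.

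You should expect CgEna1-GFP to give a thin, fairly continuous outline of the hyphae in a middle focal plane, probably including the septa, with a comparatively dark interior. Describe this as peripheral fluorescence consistent with plasma membrane localisation. CgEna4-GFP should give rings around the nuclei, joined to strands or a network through the cytoplasm, with some patchy peripheral signal from cortical endoplasmic reticulum. Describe this as perinuclear and reticular fluorescence consistent with endoplasmic reticulum localisation, reserving the word colocalisation for images that include a marker. The three transformants of each construct should agree in pattern, though brightness may vary, and the untransformed strain should show only faint background.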